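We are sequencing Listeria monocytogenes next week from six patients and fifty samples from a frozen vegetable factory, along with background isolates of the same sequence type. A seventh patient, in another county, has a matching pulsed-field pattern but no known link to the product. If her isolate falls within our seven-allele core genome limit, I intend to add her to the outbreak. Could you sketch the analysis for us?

Decide by clade, because an unlinked Listeria isolate can lie closer to outbreak isolates than some do to each other. Your limit, core genome UPGMA and minimum spanning trees can all wrongly admit her.

Run neighbor joining on assembly-based or combined allele calls, ignoring missing loci pairwise, and root on a background outgroup. Assembly-free calls alone can fail. Confirm with a whole-genome allele or SNP phylogeny, and trace her purchases, including upstream suppliers. Add her only when she falls inside the confirmed outbreak clade and the exposure evidence fits.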